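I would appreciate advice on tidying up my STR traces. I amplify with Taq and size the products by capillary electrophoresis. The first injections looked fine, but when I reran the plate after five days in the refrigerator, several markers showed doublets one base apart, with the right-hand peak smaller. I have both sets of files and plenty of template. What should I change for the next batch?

Most people would add Taq or prolong the final extension to complete A-tailing, but that could worsen these doublets. Overlay your runs first. If the newcomer lies one base above the original peak, Taq has probably added a second untemplated base in the refrigerator, and reheating won't undo it. Keep your first calls. Next time, inject one aliquot promptly and immediately freeze the rest at −20°C or add three volumes of formamide. Assays vary, so refrigerate an untreated portion too, and check that it alone develops the longer peak.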